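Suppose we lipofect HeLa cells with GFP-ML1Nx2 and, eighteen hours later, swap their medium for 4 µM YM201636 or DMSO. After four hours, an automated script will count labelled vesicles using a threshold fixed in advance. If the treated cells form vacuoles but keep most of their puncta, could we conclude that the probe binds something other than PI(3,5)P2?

Best answer: Biased scoring is the obvious objection, and your preset script answers it.

The weaker link is assuming that what you pipette into a previously treated dish is what the cells receive. One swap leaves some of the old mixture behind, and anything in it that takes the new compound out of solution makes a sensitive target look resistant.

Bench observation suggests that you have such a combination: YM201636 can readily precipitate with transfection reagents, although nobody has established why. Your puncta might therefore mark lipid that survived an underdose. The vacuoles don't rescue the argument, because mild vacuolation appears at 100 nM in four hours, forty times below your intended concentration. The probe's specificity is disputed, but this result couldn't decide it.

Give all dishes at least three washes with about 2 mL of warm complete medium, then add drug prepared in medium that has never touched transfection reagent. Look for particles after dosing and before imaging, against the transfected DMSO dish. Also compare vacuolation in identically washed mock-transfected and untransfected cells. If there is precipitate or a weaker mock response, repeat with more washes. Interpret surviving puncta only after those delivery checks pass.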